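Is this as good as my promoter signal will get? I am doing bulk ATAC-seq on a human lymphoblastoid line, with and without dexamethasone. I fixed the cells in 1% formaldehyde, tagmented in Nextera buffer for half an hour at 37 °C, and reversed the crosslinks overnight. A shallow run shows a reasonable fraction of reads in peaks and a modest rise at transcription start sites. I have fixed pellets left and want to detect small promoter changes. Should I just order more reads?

Profiles like yours commonly arise when crosslinked nuclei are tagmented under conditions meant for unfixed ones. Without fixation, 37 °C gives better transcription start site (TSS) enrichment than 55 °C. With it, the order flips. Crosslinks might shield chromatin from heat, but that explanation is untested. More reads will not raise enrichment, because they increase signal and background together.

Split a leftover pellet and tagment half at each temperature for 30 minutes, unshaken, keeping your reversal step. For each library, divide the height of the aggregate TSS peak by the coverage 2 kb away. Expect something like a 50% improvement at 55 °C, although the evidence is thin enough to make your own check worthwhile. Also calculate the fraction of nuclear reads in pooled peaks, but do not be put off if it stays flat, as it usually does.

Count mitochondrial reads before ordering depth, since the hot reaction produces more. Enhancer coverage will also dip slightly. If the promoter gain holds, remake both the dexamethasone and control libraries at 55 °C.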